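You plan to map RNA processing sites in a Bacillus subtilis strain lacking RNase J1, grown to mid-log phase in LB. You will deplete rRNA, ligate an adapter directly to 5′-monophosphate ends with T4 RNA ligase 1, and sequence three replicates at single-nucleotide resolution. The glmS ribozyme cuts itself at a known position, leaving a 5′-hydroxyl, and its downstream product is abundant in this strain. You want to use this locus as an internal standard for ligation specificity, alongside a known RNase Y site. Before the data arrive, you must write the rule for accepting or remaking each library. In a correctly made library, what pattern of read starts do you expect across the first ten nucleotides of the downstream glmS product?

The ribozyme leaves a hydroxyl on the first nucleotide of the downstream product, which I will call +1. T4 RNA ligase 1 needs a phosphate there, so the intact product should be nearly invisible despite its abundance. That tempts me to demand an empty window, but the chemistry only protects that one position.

The bench steps could create other ends. Heat and magnesium during depletion or ligation can break RNA, but that leaves more hydroxyls, so it should add few reads. The ligation buffer supplies ATP, which a contaminating kinase could use, but that would give a peak at +1, exactly the failure I want to detect. Ligase preferences will distort peak heights without making hydroxyls ligatable. I am assuming depletion by hybridization, since a phosphate-dependent exonuclease would destroy the ends I want.

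The deletion matters more. It removes the enzyme that normally clears this product, leaving a large, long-lived pool exposed to the remaining nucleases. RNase J2 is still present, and even weak trimming or cutting near the end by an enzyme of that kind would leave a 5′-monophosphate. Removing just one nucleotide would turn an invisible molecule into a legitimate substrate, and without J1 that shortened molecule should persist. A small trimmed fraction of so abundant an RNA could produce substantial peaks. Rejecting libraries for those reads could mean remaking good ones indefinitely.

I therefore expect few or no starts at +1, with a cluster just downstream, probably strongest around +2 to +4 and fading toward +10. I would accept a library when the RNase Y site gives its expected peak and starts at exactly +1 are below a provisional 5% of that peak, after adjusting for the two fragments' abundance. Otherwise I would remake it, and reads at +2 to +10 would never count against it. My one check would be a kinase-treated aliquot, which should fill in +1. I am confident about the gap, moderately confident about the downstream cluster, and unsure of its exact shape.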